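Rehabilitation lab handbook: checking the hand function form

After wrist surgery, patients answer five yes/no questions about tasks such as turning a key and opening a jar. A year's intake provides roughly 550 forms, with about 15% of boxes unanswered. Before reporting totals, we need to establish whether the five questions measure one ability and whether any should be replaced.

1. Fit a Rasch model to all recorded answers by marginal maximum likelihood. Never insert the likeliest answer for that patient and task. Such entries are fixed by the other answers, so even after refitting, tests often reject a correct model.
2. Calculate scalability H from pairwise tables, which need no filling.
3. Run Q1, which compares observed and expected item counts within score groups. Gaps mildly inflate rejection, so repeat it on complete forms. Distrust those forms' parameter estimates, since weaker patients may skip more.
4. If a filled table is required, draw "yes" with probability 1/(1 + exp(difficulty − ability)), preserving natural scatter. Do this only for patients with at least three answers, retaining the others unfilled. Report step 1 difficulties, because even draws distort their spread.
5. Before replacing a question, simulate from the fitted model, delete 15% both randomly and preferentially at low ability, and rerun everything. Compare rejection, H, reliability, latent variance and difficulty spread with the undeleted results. The evidence for this procedure is narrow, so our software needs its own check.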